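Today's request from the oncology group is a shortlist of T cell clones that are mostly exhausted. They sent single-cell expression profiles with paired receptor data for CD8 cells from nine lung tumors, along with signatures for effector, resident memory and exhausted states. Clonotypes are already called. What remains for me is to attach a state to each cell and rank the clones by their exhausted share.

Most people would reach for `AddModuleScore` and let the biggest number decide. Yet these signatures can contain very abundant transcripts, which that function compares with a broad bin of dissimilar genes. A whole signature then sits artificially high or low. If exhaustion gets the boost, ordinary effector clones will fill my shortlist.

So the ranking needs Adjusted Neighborhood Scoring underneath it. Working on all nine tumors at once, I order genes by average log-normalized expression and strike any marker among the leading 50. Taking one signature at a time, I leave its members out and search for the stretch of 100 adjacent genes whose average best matches each marker's. In every cell I take each marker minus the mean of its stretch, then average those differences. Only then do I let the biggest number decide.

I want to see scores centered near zero, with different clusters favoring different states, before joining on clonotypes. I should also tell the group that "exhausted" is relative to these cells, and send continuous scores for clones in transition.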